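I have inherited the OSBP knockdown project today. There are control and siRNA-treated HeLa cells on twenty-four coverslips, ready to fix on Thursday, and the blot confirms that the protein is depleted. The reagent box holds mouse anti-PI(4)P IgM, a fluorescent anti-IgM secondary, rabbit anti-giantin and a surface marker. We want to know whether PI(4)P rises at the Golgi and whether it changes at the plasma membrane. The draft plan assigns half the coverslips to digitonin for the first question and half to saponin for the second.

Do I really need two sets? Dividing the coverslips would be a waste if I were staining with purified, dye-labelled SNAP-P4C. After warm paraformaldehyde and glutaraldehyde fixation, that probe in 0.5% saponin on ice shows the plasma membrane, Golgi and endosomes together. But my box holds an antibody, and antibodies largely miss one pool under the conditions that reveal the other. The draft is right, so I will put control and knockdown cells in each set.

I will handle the Golgi set at room temperature.

1. I will fix in 2% paraformaldehyde for 15 minutes and quench with 50 mM ammonium chloride in PBS.
2. I will permeabilize with 20 µM digitonin in PIPES-buffered saline for 5 minutes, rinse, and block in 5% goat serum for 45 minutes.
3. I will apply anti-PI(4)P and anti-giantin for an hour, wash, and add secondaries for 45 minutes.
4. I will wash, post-fix in 2% paraformaldehyde for 5 minutes, quench, rinse and mount.

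The surface set needs stronger fixation and cold handling.

1. I will fix in 4% paraformaldehyde with 0.2% glutaraldehyde for 15 minutes, quench, and move onto ice.
2. I will block and permeabilize for 45 minutes in 5% goat serum with 0.5% saponin.
3. Still on ice, I will apply the primary and surface marker for an hour, wash, and add secondary for 45 minutes, keeping 0.1% saponin in both solutions.
4. I will wash cold and post-fix for 10 minutes on ice before letting the coverslips warm, then quench, rinse and mount.

Each set gets a secondary-only control. For specificity, I will treat spare coverslips for 30 minutes with 100 nM PI4KIIIβ-IN-10 for the Golgi or 100 nM GSK-A1 for the surface. Then I can compare knockdown with control within each protocol, using background-subtracted mean intensity inside the marker masks.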